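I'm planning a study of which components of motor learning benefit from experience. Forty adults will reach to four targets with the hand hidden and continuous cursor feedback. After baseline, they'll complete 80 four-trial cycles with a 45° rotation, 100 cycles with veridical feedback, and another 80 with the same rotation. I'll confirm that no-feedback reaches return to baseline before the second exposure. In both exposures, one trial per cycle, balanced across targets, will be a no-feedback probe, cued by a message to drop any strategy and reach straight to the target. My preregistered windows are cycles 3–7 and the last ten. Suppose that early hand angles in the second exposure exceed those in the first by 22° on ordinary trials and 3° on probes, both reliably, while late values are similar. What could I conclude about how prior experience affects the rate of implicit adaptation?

Your 22° gain would be clear savings, and since about 19° of it disappears on request, most of it looks like faster re-aiming. The claim about implicit adaptation rests on the remaining 3°.

Leftover adaptation is an unlikely source, given 100 washout cycles and your check that no-feedback reaches return to baseline. Online corrections cannot explain a difference on probes, which have no cursor, and balancing targets takes care of directional biases. Reading the message may delay the reach and let some adaptation decay, but that applies in both exposures.

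Does the message remove the strategy equally well both times? It asks people to switch tasks for one trial in four, and early in the second exposure they have a much larger, better practised aim to abandon. If implicit adaptation were identical, carrying just 14% of the extra 22° into the probes would produce your 3°. Failing to switch on one probe in seven would do it, and each person contributes only five probes to that window. Because this bias is systematic, statistical reliability offers no protection. Similar late values don't help either, since by then the strategies have probably converged too.

The larger aim can also push the measurement the other way. Implicit adaptation is expressed most strongly near the direction in which people aim, so a probe at the target catches less of it as their aim moves away. Better aiming also reduces target error, which can weaken adaptation. Your 3° could therefore sit on top of an implicit learning rate that rose, stayed the same or fell.

I would conclude with confidence that experience speeds overall relearning, probably mostly through strategy, and report the probe increase while leaving the implicit rate undetermined. Since that rate is your question and you are still planning, add a group whose two exposures use clamped feedback, with the cursor following a fixed offset that they are told to ignore. That holds the error constant and removes the reason to aim.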